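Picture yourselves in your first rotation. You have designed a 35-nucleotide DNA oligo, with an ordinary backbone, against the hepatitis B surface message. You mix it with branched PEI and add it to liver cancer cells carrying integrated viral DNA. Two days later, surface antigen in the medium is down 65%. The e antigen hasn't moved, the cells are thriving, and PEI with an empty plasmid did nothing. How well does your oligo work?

An experienced eye goes straight to the size of the control DNA. Your plasmid has thousands of bases, and your oligo has thirty-five. With branched PEI, that matters. DNA of thirty to forty bases can form complexes that roughly halve secreted surface antigen with no targeting at all, leaving the cells and their e antigen unaffected. Plasmid complexes don't do it, and neither does the polymer or the oligo separately. The cause may be disturbed particle assembly or release, but that is unproven.

So you order a non-targeting 35-mer. Keep the strandedness, backbone, dose and PEI-to-DNA mass ratio the same, and titrate it beside your candidate. Specific knockdown is one minus the targeting signal over the control signal, assuming the effects multiply. Imagine your control leaves 42%. One minus 35 over 42 is about 17%, a long way from 65.

Show both raw percentages, and always measure that baseline, because few cell systems have been examined. Then switch carriers, confirm entry with a fluorescent oligo, and ask whether the antigen and its RNA fall below the control.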